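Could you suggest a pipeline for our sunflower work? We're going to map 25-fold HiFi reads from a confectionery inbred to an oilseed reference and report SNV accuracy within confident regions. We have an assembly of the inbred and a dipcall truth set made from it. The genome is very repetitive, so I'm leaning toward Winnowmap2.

Begin with minimap2. Winnowmap2 keeps pace in diploid humans but can trail in plants when scored against minimap2-built truth.

Then check for mismapping. In divergent plant lines, reads lacking a one-to-one reference counterpart can create false SNVs even within confident regions. Simulate HiFi reads from your assembly, and make a subset with over half of each read's bases originating in one-to-one regions. Map both sets genome-wide, call variants, and compare precision on one chromosome. If the subset restores it, try stricter masks or a closer reference, and measure whether that helps.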